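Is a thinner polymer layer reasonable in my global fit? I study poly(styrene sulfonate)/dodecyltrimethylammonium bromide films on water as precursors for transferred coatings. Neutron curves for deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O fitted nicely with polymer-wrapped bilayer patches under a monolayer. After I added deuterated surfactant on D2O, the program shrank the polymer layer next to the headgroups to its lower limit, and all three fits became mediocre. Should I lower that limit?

The telling detail is that the trouble began with deuterated surfactant on D2O. There the bilayer nearly matches the water, and patches show up chiefly through their polymer. If that film has fewer patches but you enforce a common coverage, the program may compensate by stripping polymer from the monolayer.

Isotopic composition can change coverage substantially, even from about 40% to nothing resolvable, and agreement between your other curves does not exclude this. The direction and size are not established for your mixture, so leave the limit alone and test it.

First, simulate each contrast over coverages from zero to above your earlier value. Begin the troublesome one with only the monolayer and its bound polymer. Both the bilayer and the polymer below it must go.

Next, confirm what each curve sees by calculating Σφᵢρᵢ for every layer. This is the sum of component scattering length densities weighted by volume fraction, with any exchangeable protons accounted for.

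Now refit with common chain, headgroup and bound-polymer parameters, and one headgroup per chain. Keep the patch thicknesses common too, but let the bilayer and its polymer take separate volume fractions in each contrast, including zero. Accept this extra freedom only if it clearly outperforms the fully common model, and see whether the bound polymer moves off its limit.

Then check the surfactant excess, Γ = Σφd/(N_A V), summing surfactant fraction times thickness over the layers and dividing by Avogadro's number and molecular volume. Compare it with your air-contrast-matched measurement at Q = 0.01–0.03 Å⁻¹. A value above your surfactant's full monolayer supports patches only in the composition measured.

Finally, report a zero as "no extended structures resolved". A nearly invisible bilayer, an atypical film or polymer assigned to the wrong layer could all mislead you, so repeat the films and run ellipsometry on each composition before blaming deuteration.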